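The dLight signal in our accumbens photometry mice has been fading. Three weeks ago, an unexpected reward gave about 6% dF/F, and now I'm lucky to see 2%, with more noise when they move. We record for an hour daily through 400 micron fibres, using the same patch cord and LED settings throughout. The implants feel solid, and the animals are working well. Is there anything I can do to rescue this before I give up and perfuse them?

Check the light path first, since extra movement noise suggests a poor connection or damaged patch cord. Clean both ferrule faces with alcohol, replace the sleeve, and measure power at the tip while flexing the cord. If output flickers or has dropped, swap the cord, photobleaching the new one overnight.

Next is sensor bleaching from daily recording, likelier if power is steady but raw fluorescence has fallen. Rest them for a week, then use about 20 to 40 microwatts in shorter sessions on alternate days.

Before perfusing, give an uncued reward outside the task, as well-trained mice may simply expect yours now. A big response means the sensor is fine. If it stays flat after new optics and rest, perfuse and check expression and scarring at the tip.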